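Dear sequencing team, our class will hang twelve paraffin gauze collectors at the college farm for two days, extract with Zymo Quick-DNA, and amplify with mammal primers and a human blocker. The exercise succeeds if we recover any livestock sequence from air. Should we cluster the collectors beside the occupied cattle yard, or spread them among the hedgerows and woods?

Student DNA swamping the reads is the obvious concern, but your blocker is there to suppress it.

We also considered the greasy collector, since a material that traps particles may go on to impair their extraction or amplification. That may be why paraffin gauze recovers only about half as many vertebrate taxa as dry cotton with DNeasy Blood & Tissue. You could well miss wildlife for the same reason.

Those omissions matter when the result is a species inventory. Yours is a single livestock detection, and weaker workflows can pick up domestic animals just as well. Losing every wild mammal would leave your conclusion unchanged.

Go ahead with your gauze and kit, and cluster the collectors by the yard, where cattle DNA should be most plentiful. Hang them downwind, beyond the animals' reach, and freeze them at −20°C on collection.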